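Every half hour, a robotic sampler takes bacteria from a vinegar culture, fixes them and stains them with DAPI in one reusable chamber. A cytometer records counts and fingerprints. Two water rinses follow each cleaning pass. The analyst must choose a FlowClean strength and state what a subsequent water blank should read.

Residual cleaner scales with starting strength, which probably explains why neat and 10% FlowClean can distort the next fingerprint. Cell removal does not scale likewise: neat cleaner barely beats water. Hence wash the whole path with 1% FlowClean in ultrapure water, then rinse twice.

Retained cells give a blank concentration B after a sample concentration S, making carryover 100 × B / S percent. Anticipate roughly 1–4%, far above 0.1%. Since evidence is sparse, measure this with your culture and confirm that fingerprints match manual and water-washed preparations.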